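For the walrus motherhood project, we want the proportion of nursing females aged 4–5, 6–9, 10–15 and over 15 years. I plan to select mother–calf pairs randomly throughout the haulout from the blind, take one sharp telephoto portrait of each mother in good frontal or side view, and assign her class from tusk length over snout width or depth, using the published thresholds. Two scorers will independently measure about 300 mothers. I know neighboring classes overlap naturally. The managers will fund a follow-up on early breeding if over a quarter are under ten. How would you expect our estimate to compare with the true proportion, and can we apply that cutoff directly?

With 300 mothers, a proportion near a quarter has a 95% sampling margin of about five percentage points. That margin says nothing about an error shared across portraits, so it matters whether one good view gives the true ratio. If a mother facing the camera raises her muzzle so that her tusks point partly forward, they appear shorter while her snout width stays the same. A 20-degree tilt removes about 6 percent, enough to carry a borderline animal below the ten-year threshold. Two scorers reading that image would both miss it.

Turning the head could narrow the snout instead, and a careful photographer might reject most tilted poses, so the argument only raises a doubt. The empirical lesson, on admittedly thin evidence, is that tilt can pass unnoticed in a lone still and skew ages young.

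I would therefore expect an overestimate of the share under ten, of uncertain size, and would not apply the cutoff to single portraits. Take video or bursts and use each mother's most perpendicular tusk view. Compare first acceptable and best frames in a subsample to reveal the shift here. Judge the best-frame estimate against a quarter, calling a close result unresolved because sampling error and natural overlap persist.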